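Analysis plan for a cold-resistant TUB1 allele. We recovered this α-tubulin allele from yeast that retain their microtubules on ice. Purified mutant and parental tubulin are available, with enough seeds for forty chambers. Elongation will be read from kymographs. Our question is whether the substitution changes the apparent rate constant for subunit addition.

Loading will be determined separately for each protein. Cold resistance suggests enhanced assembly, so concentrations suitable for the parent could make the mutant polymerize away from the seeds.

We will verify parental growth at 0.5, 0.7 and 0.9 µM, then titrate pure mutant from 0.9 down to about 0.1 µM, continuing even if the upper chambers fail. Any usable range will be sampled at several concentrations in independent repeats.

The primary outcome will be the mutant-to-parent ratio of k, fitted from growth rate = k × total concentration − b. This compares apparent on-rates even when the usable ranges share no concentration.

If the mutant is unmeasurable throughout, we will compare 1:1 mutant–parent mixtures with pure parent at the three original totals. Parent alone at 0.45 µM must fail to elongate for growth of the mixtures to demonstrate a mutant contribution. This fallback has little precedent, and its rates will be attributed only to the mixture, since one ratio cannot establish pure-mutant kinetics.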